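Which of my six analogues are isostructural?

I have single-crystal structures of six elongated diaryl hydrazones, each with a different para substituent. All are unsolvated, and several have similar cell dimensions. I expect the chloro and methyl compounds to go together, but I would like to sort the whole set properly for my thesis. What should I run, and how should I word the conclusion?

Put each pair through both XPac and Mercury, and pay most attention to which molecules actually match. Include your chloro and methyl pair, since similar substituents guarantee nothing.

1. Choose corresponding core atoms in XPac and run it at the default tolerances. If it finds a 3-D construct, meaning a shared periodic arrangement, inspect it for gaps. Alternate molecules can form such a construct while the other half of the crystal differs. Neither a low dissimilarity index, x, nor the lack of solvent rules this out.

2. Set Mercury's Crystal Packing Similarity to allow molecular differences, with initial tolerances of 20% on distances and 20° on angles. Raise the cluster from 15 to at least 20, or 30 for very elongated molecules if computing time allows. Fifteen can all match within a double layer even when successive double layers are placed differently.

3. Display the overlay. The suggested sizes are rules of thumb, so add molecules if it has not escaped the double layer. Look at near misses to decide whether the tolerances are sensible.

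4. Note the matched count beside the root-mean-square deviation (RMSD), which excludes unmatched molecules. Put the cells in a common setting and follow up any doubled axis.

For a pair that passes both tests, write: "The crystals are isostructural. Their 3-D construct contains all molecules (x = [value]), and [N] of [N] molecules overlay (RMSD = [value] Å)." Give your atom selection and tolerances. XPac alone supports only "a shared 3-D construct". Where the programs disagree, identify the common subset or layer and explain what differs elsewhere.

Take care when forming groups, because the layer that A shares with B need not be the one that B shares with C. How often these partial matches occur is not established, so your pairs may well pass, but inspection is how you find out.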